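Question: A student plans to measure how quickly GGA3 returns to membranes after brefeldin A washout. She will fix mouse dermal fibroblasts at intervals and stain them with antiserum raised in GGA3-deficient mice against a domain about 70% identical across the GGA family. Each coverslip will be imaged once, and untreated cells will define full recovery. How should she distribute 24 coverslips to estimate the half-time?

Model answer: Cumulative photobleaching often distorts recovery curves, but it cannot build up across time points when each coverslip is imaged once. The weaker assumption is that a probe for a largely shared structure follows just one protein. If it also binds a relative, the target's share of the signal is, in a simple model, T/(T + rP), where T and P are the two abundances and r is the relative reactivity toward the relative. Any cross-reactivity at all can dominate as T nears zero.

Here T is GGA3, which is barely detectable or undetectable in these cells, and P is the well-expressed GGA1. Both are recruited to the trans-Golgi network. She could obtain a smooth, reproducible curve and assign GGA3 a half-time that belongs to GGA1.

She cannot set r to zero on the grounds that the immunized mice possess GGA1. Tolerance can fail, as judged by immunoblotting, although r in fixed cells is unknown. Her schedule should therefore begin with a blot of her own cultures and mouse brain for all three GGAs, using 25 µg of lysate and purified standards starting at 2–8 ng. If GGA3 is undetectable, she should change to expressing cells, such as human fibroblasts. She should then compare staining in normal, GGA3-depleted and GGA1-depleted cells. Only when the signal proves to require GGA3 should she spend the 24 coverslips, as three independent runs of seven washout times and one untreated control.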